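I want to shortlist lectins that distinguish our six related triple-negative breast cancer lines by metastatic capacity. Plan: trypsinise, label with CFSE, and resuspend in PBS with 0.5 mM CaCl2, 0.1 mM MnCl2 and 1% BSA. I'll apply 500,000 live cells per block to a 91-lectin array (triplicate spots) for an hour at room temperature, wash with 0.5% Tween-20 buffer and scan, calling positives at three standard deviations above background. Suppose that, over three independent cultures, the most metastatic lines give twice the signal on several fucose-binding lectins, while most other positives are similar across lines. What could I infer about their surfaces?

The signal from a spot is the number of cells retained multiplied by their brightness. A twofold difference in CFSE loading or cell size is possible between lines, but it would affect the positive spots generally. The same applies to dye loss in 0.5% Tween-20, which can permeabilise cells, although much of the CFSE is covalently attached to protein. General differences in resistance to washing should likewise appear across unrelated lectins, particularly weak binders. None of these readily explains a reproducible doubling confined to several lectins sharing a sugar specificity.

Saturation deserves a separate estimate. A spot roughly 150 μm across holds about 100 cells, so 273 spots accommodate some 30,000 of the 500,000 applied, and the supply will not run out. On a block of roughly 0.5 cm², that input settles within the hour into at least a full layer. Strongly binding spots may therefore fill up and conceal differences, while weaker spots depend nonlinearly on whether enough bonds form to survive washing. This limits quantitative interpretation but would not create a fucose-specific pattern.

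The reasonable inference is that the most metastatic lines display more accessible fucosylated glycans, or present them in a form that binds more avidly, and those lectins belong on the shortlist. This applies to the surface remaining after trypsinisation. Twice the signal does not necessarily mean twice the fucose, and similar signals on strong spots do not prove equal glycan levels. Flow cytometry with the shortlisted lectins and competing fucose would size the difference, whose link to metastasis remains correlative.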